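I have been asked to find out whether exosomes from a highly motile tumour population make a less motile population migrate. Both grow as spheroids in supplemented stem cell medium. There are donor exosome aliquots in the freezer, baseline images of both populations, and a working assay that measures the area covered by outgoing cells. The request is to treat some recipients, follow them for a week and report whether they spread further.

What would I conclude if nothing changed? Very little. My recipients make exosomes all week while sitting in growth factors, and they might already be responding as much as they can. Before spending those aliquots, I need a design that creates a shortage for the donor exosomes to fill.

So I'll first titrate GW4869 on each recipient line, starting around 10–20 µM. I need cells that stay viable for the whole week and release fewer vesicles per cell. I won't expect a complete block, as other production routes remain. If I can't reduce secretion at a tolerated dose, this approach won't answer anything.

Then I'll plate four conditions together, all matched for DMSO: vehicle with plain liposomes (A), vehicle with donor exosomes (B), inhibitor with liposomes (C), and inhibitor with donor exosomes (D). I must check that the frozen stock came from untreated donors. I'll give 10 µg/mL of exosomal protein at plating and every 48 hours, never withdrawing the drug, and take pictures each day.

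After dividing each area by its starting value, I'll look first at D − C, the rescue. B − A answers the original request, and A − C tells me how much movement the drug removed. Only if that loss is clear will I quote (D − C)/(A − C) as the fraction recovered. Testing (D − C) − (B − A) over independent repeats will tell me whether suppression exposed a response.

If only the inhibited cells respond, I can say that donor exosomes support migration during a shortage. To call them special, I'd have to compare equal amounts of recipient exosomes under the drug. If migration falls and stays down, altered ceramide metabolism could be responsible, so I'd try RAB27A knockdown.

Saturation is still a hypothesis, and this approach has limited backing. I'll also check proliferation, a mock isolate from cell-free medium and lower growth factor levels.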